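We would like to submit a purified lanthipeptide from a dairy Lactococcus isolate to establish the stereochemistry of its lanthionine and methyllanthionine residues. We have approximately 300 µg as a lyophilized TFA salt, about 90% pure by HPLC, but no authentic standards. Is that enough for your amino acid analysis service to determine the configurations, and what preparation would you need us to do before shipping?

Yes, 300 µg should be enough, provided you request chiral analysis by Marfey's derivatization and LC-MS, as routine amino acid analysis will not establish configuration. Allow 50 to 100 µg per hydrolysis, which leaves enough for a repeat. Chiral GC-MS is an alternative but could consume the whole sample.

You need not supply standards. Commercial nisin, hydrolyzed alongside, provides the common DL forms of both residues, although any peak that fails to match would need an additional reference.

Before shipping:

1. Keep about 50 µg for intact mass and MS/MS, since hydrolysis is destructive.
2. Leave the rest unhydrolyzed. The TFA salt and 90% purity are fine unless the impurities include another lanthipeptide. Desalt only if Tris or ammonium salts remain, as they consume the reagent.
3. Send it dry in a sealed low-binding tube with desiccant.
4. Include the HPLC trace, mass spectrum, predicted sequence and how you measured the amount, since weighing overstates peptide content.

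Hydrolysis causes slight epimerization and loses positional information, so if substantial amounts of different isomers appear, assigning them to individual rings will take more material.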